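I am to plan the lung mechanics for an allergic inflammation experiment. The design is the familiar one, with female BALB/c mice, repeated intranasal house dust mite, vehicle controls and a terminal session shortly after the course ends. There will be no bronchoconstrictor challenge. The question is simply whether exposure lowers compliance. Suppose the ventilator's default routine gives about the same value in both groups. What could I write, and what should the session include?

A quick "compliance was unaffected" would mistake one maneuver's answer for a statement about the whole lung. In these mice, one to three days after the last exposure, oscillometry gives nearly normal compliance, and partial pressure–volume loops from air-filled lungs give only slightly reduced values. Full-range loops from degassed lungs come out about a third lower. I could miss a large deficit entirely.

So I will book the session within that window and work in this order. With each mouse deeply anesthetized and cannulated, I will give the usual deep inflations and record oscillometry, followed by any partial loops. Only then will I degas, since the animal does not survive it. That means ventilating with pure oxygen and closing the airway until the oxygen is absorbed. From the airless state I will ramp to 40 cmH₂O and come back down to −10 cmH₂O. I will take volume change per unit of pressure over a consistent segment of the curve and compare the exposed group with the controls.

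Why should the answers differ so much? Peak pressure cannot be the explanation, because partial loops go to 40 cmH₂O too. Perhaps emptying the lungs gives them all the same starting air volume and uncovers a difference that starting at a set pressure conceals. Or perhaps inflamed lungs reopen badly after total collapse, in which case the procedure itself produces or enlarges the deficit. Both are only possibilities.

Does my choice depend on which is right? No, because the full-range loop detects the deficit under either account, and under either I must confine my claim to that maneuver. I would have no grounds for turning it into a claim about stiff tissue or labored breathing.

I am putting full-range compliance in the protocol as the primary outcome, with the other readings reported beside it under their own names.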